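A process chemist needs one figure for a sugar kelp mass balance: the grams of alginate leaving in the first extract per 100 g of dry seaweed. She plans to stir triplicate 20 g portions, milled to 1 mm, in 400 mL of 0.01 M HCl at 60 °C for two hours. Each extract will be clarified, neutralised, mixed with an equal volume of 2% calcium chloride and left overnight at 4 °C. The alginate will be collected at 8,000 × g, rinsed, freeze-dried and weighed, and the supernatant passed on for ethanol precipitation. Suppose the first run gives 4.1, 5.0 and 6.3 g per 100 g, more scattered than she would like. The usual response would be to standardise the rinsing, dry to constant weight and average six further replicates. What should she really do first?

Before we tighten the scatter, let's see whether it could simply be handling. Our pellets would weigh about 0.8 to 1.3 g, so balance error is negligible. Portions of 20 g milled to 1 mm should be reasonably representative. Retained liquor could matter, since every 10 mL carries about 0.1 g of calcium chloride, worth 0.5 g per 100 g in our result, and residual water could add more. Better rinsing and drying might well improve agreement, but they would only give us alginate if that is what the pellet is.

Weighing a calcium precipitate makes sense after an alkaline extraction, where we have deliberately dissolved the alginate and it dominates the solution. Here we are using dilute acid, which is normally chosen to release fucoidan and laminarin while leaving most alginate in the solids. In this setting calcium is a clean-up step, and nothing guarantees that what it brings down is mainly alginate. Neutralising, adding calcium and chilling could also collect protein, phenolics, some fucoidan and insoluble calcium salts, and a rinse would not necessarily remove them.

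Can we conclude that there is hardly any alginate, then? No, because we have only 4 mmol of acid for 20 g of seaweed, which may buffer the mixture well above pH 2 and let some dissolve. Several grams per 100 g is possible, but the weight alone cannot establish it. Even a pure pellet would include bound calcium, and any short alginate fragments could stay in the supernatant, although they too have left in the extract. Six more replicates could therefore give us a precise mean of the wrong quantity.

I'm confident that composition has to come first, though I can't predict how far the figure will move. We should hydrolyse portions of the three existing pellets and their supernatants and measure mannuronic and guluronic acids chromatographically, which separates them from the glucuronic acid associated with fucoidan. We'll carry a known alginate through the same procedure to correct for hydrolysis losses, and use the combined alginate in pellet and supernatant for the mass balance.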